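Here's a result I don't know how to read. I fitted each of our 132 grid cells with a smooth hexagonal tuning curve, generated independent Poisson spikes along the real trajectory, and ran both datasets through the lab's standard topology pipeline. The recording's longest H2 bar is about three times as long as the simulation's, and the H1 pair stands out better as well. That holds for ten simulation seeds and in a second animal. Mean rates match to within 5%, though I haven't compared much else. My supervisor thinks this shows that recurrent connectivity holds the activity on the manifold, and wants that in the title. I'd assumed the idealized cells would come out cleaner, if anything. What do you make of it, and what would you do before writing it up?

I'd first suspect time-point selection. Many pipelines keep the most active bins, which in recordings probably mark reliable oscillation peaks, but in Poisson cells mark chance excess spikes. The result doesn't establish recurrence, since shared input could also explain it, so I'd keep that out of the title.

I'd test these in order:

1. Run both datasets with the 15,000 most active bins and with 15,000 random bins, over about 20 draws. Report both, since random sampling can reverse the ranking.
2. Add shared theta modulation, which should make the simulation respond to selection like the recording, then bursting and measured population gain.
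3. Compare peak rates and field widths. Smooth fits often flatten fields, so resimulate from lightly smoothed empirical maps.
4. Simulate along the decoded toroidal trajectory, since shared drift blurs positional fits while leaving the torus intact.

As a quick check, shuffle each cell's activity independently among visits matched for position, speed and direction. If the advantage survives, suspect the fits. If it disappears, report coordination beyond spatial tuning, which could simply be shared oscillations. Attributing that to recurrence needs perturbation or connectivity evidence.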